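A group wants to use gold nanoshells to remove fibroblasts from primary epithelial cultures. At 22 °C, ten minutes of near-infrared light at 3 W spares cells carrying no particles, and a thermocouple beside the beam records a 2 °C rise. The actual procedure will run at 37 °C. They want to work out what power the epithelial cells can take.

Begin with what generates the reading. At power P, the probe reports T₀ + aP, where T₀ is the starting temperature. The cells experience T₀ + bP, and b has not been measured.

Assuming b = a predicts 39 °C, giving a dose of 10 × 0.25^(43 − 39), or about 0.04 equivalent minutes at 43 °C. That looks harmless, but nothing supports the assumption.

Instead, let injury begin at temperature D. The power limit is (D − T₀)/b. Dividing the cool limit by the warm limit cancels b and leaves (D − 22)/(D − 37). For D between 41 and 45 °C, this ratio runs from nearly five to about three. The probe reading appears nowhere in it.

The group should therefore anticipate injury at 3 W and a limit possibly as low as 0.6–1 W. Local heating is a plausible model rather than an established cause, so they must test particle-free cultures at 37 °C, from 0.3 W upward in 0.3 W steps. They should compare next-day viability and cell counts with equally warmed dark wells, then work below the first decline.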